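A worm geneticist might assume that a promoter deletion which spoils a neuron's behaviours has removed the gene's function there. Yet one phase of the neuron's calcium response can persist in that mutant and vanish with complete gene loss. Nobody knows why, although leftover expression is a candidate. The general warning is that apparent disablement may differ from absence.

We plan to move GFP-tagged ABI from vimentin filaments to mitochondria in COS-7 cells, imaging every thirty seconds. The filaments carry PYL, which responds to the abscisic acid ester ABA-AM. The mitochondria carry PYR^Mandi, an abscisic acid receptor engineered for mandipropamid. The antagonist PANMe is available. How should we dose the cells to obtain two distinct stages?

Distinct stages require an altered part to have lost its old function. Alterations often leave some behind, so match the cases, which share a pattern without a known common mechanism.

| Worm | Cell experiment |
|---|---|
| Promoter deletion | Remodelled binding pocket |
| Gene presumed inactive | PYR^Mandi presumed blind to ABA-AM |
| Persisting calcium phase | ABI reaching mitochondria early |

Early arrival could be misread as recruitment that needs no activated receptor. The worm problem calls for a true null, but here you can adjust the stimulus.

Learn that the cross-talk runs one way. ABA-AM at 5 µM weakly activates PYR^Mandi, probably through retained affinity, and PYL's competition does not prevent it. Mandipropamid leaves PYL without detectable binding.

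Begin with 200 nM ABA-AM, which keeps the leak below 10%, and allow ten minutes. Release ABI with 20 µM PANMe, then add 200 nM mandipropamid. Score colocalization with both structures before treatment and at each stage.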